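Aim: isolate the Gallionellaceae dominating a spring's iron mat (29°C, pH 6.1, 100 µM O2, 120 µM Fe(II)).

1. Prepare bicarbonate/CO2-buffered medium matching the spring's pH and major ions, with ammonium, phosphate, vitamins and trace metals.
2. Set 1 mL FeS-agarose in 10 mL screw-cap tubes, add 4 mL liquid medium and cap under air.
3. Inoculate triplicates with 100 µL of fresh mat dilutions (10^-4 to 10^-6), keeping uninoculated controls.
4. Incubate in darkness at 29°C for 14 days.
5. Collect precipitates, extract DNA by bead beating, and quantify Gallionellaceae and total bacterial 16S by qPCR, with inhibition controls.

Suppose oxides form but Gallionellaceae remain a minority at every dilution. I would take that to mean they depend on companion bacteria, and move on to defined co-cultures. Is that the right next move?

Before blaming missing companions, ask whether the cells get the spring's 100 µM oxygen at the place where they end up. Gallionellaceae cling to the heavy oxides they make, and your liquid overlay has nothing to hold these up. They should settle on the plug, which covers the whole floor. Because FeS consumes oxygen and lies farthest from the air, that surface is likely to be almost anoxic.

If you changed nothing, you would probably see convincing rust, since oxides also form chemically. Your inhibition controls could pass, and Gallionellaceae could still be a minority at every dilution, because every tube has the same floor. That consistency would look like a need for partners, when the cells may simply be short of oxygen.

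I would postpone co-cultures and repeat the series with somewhere better for the cells to land. Set 1.5 mL of medium containing 0.5% agarose as a plain base, then set 0.5–0.8 mL of FeS-agarose against one side with the tube tilted 45°. The uncovered base forms a shelf, near the iron supply but off the oxygen-consuming surface. Add your 4 mL of liquid, cap under air, and harvest from the shelf after 14 days.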